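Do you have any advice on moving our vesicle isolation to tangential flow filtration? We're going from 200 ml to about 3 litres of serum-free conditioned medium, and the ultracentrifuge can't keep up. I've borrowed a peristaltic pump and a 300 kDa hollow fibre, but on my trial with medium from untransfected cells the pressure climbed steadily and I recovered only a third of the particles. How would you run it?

I would clarify the medium more thoroughly and run with faster crossflow and restricted permeate flow. Rising pressure with poor recovery usually means that vesicles are collecting in a fouling layer on the membrane.

- Spin at 2,000 g for 20 minutes, then filter through 0.45 µm PES.
- Use roughly 500 to 1,000 cm² of membrane for 3 litres, ideally modified PES. A small borrowed cartridge may simply be overloaded.
- Set crossflow for about 2,000 to 4,000 s⁻¹ shear using the manufacturer's chart. Start with the permeate closed, then open it gradually to about 15 to 25 litres per m² per hour.
- Keep transmembrane pressure below about 3 psi, reducing permeate flow if it climbs.
- Concentrate to 50 to 100 ml, then exchange with five volumes of PBS. Keep the return line submerged to avoid foam.
- Close the permeate, recirculate for ten minutes, drain, and rinse twice with one hold-up volume. These rinses can recover a substantial share.

On the next trial, count particles in the feed, retentate, rinses and permeate, with a fresh medium blank. Particles in the permeate suggest damaged fibres, while particles missing everywhere suggest fouling or adsorption. Check the cartridge's water flux first, and clean or replace it if that is low.

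Finish with size exclusion or a single ultracentrifuge spin, since considerable protein will remain.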